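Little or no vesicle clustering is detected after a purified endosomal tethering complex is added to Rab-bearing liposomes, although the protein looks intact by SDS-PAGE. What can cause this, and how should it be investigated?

The likeliest cause is too little active Rab on the membrane. Reload it with GTP or GTPγS, restore excess magnesium, and confirm attachment by flotation. For His-tagged Rabs, remove EDTA and imidazole, which disrupt nickel-lipid anchoring. Both vesicles usually need the correct Rab, starting at about one per 500 to 1,000 lipids.

Next come unsuitable membranes or buffer. Many endosomal tethers also need PI3P and are sensitive to lipid packing, so try 1 to 3% PI3P, verify it with a FYVE probe, and compare acyl chain compositions. Yeast CORVET can look inactive at that level, so for this complex use about 10 mol% PI3P, replacing PC in a full dilinoleoyl vacuole-mimic mix, as plain PC/PE can still fail. Keep salt near 100 to 150 mM and titrate the tether from 10 to 300 nM, since excess can coat vesicles without bridging them.

The complex may also be dissociated or aggregated, which SDS-PAGE won't reveal. Check it by size exclusion or mass photometry and a Rab-GTP pull-down, and try unfrozen material if it fails. Finally, the readout may be insensitive, so test it with streptavidin and biotinylated liposomes, and inspect reactions by fluorescence microscopy.

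The most informative first experiment is flotation with GTP-loaded, GDP-loaded and Rab-free liposomes, blotting for both Rab and tether. Missing Rab means failed anchoring. Rab without tether points to nucleotide loading, lipids or inactive protein. If both float but nothing clusters, suspect the readout, the protein-to-lipid ratio or a damaged second binding site, and compare with a preparation known to work.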